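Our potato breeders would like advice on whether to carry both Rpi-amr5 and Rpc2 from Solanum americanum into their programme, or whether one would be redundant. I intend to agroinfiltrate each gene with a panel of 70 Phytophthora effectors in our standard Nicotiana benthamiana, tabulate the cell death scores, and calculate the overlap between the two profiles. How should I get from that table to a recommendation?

First change how you fill the table. Both sensors activate N. benthamiana's own NRC helpers and kill without an effector, so your profiles would overlap completely whatever the genes recognize. You could drop a useful gene on that basis. They also kill under the SaNRC4a promoter, so that recloning would not help.

Collect the scores in nrc2/3/4 knockout leaves. Give each patch one sensor, one effector and 35S-driven S. americanum NRC2 at OD600 0.2, and read it after three days. Include each sensor with helper but no effector, which should show no visible damage. Accept a hit only if that effector leaves tissue healthy with an unrelated sensor and the same helper.

This assay may not reveal every recognized effector, so enter blanks as undetermined. Test candidates that could sway the decision by co-expressing them with each sensor in susceptible S. americanum SP2271, at OD600 0.5 for five days, using Rpc2 with PcE99 as the positive control.

Calculate overlap from the confirmed responses, and keep both genes until resistance tests in potato settle the choice.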